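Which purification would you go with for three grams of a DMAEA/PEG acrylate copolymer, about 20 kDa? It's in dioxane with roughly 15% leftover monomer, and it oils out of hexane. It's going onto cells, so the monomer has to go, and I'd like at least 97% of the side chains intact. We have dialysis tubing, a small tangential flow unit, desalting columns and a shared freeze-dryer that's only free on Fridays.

I'd use tangential flow with a 3 to 5 kDa regenerated cellulose membrane, cold and acidic to protect the esters. Run it on Thursday and freeze overnight for Friday. Mild acid slows hydrolysis much less than tenfold per pH unit, and loss is fastest early, so even at pH 5 a day at room temperature could use half your 3% allowance.

First remove most of the dioxane and some monomer by oiling out of hexane and decanting. Dissolve the oil in about 150 mL of ice-cold dilute HCl, adjusting promptly to pH 3 to 3.5. Check the unit tolerates the remaining solvent, then exchange ten volumes against cold 1 mM HCl. PEG acrylate clears more slowly than DMAEA, so it may need extra.

Confirm by NMR that the vinyl peaks are gone and the side chains intact. If the membrane fouls, dialyse for 48 hours at 4 °C against the same acid. Desalting columns are too small for three grams.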